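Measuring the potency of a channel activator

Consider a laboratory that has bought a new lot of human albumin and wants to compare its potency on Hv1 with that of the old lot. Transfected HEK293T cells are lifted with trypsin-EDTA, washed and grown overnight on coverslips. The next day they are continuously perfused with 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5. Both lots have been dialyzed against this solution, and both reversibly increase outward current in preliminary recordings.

A potency measurement requires a baseline from which the channel can still respond. With Hv1 in these cells, that requirement can fail when the recording bath contains EDTA or EGTA, since either lowers the activation midpoint by some 40 mV and can conceal the action of albumin. In this example, EDTA was used only for passaging and was washed away the previous day. A standard concentration-response experiment is therefore appropriate.

1. Fill the pipette with 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5. Establish a whole-cell recording and hold at −60 mV.

2. Deliver a 1.5 s pulse to 0 mV every 10 s. Once the end-of-pulse current is stable, record it as the baseline, I0.

3. Perfuse increasing albumin concentrations at constant pH, waiting for a steady current, I, at each. Expect a half-maximal response somewhat below 100 µM, and choose concentrations extending well to either side.

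4. Wash out the protein. Exclude recordings in which the seal deteriorated or the baseline drifted substantially.

5. Calculate the fractional increase, R = I/I0 − 1. Fit R = Rmax × c^n/(EC50^n + c^n), where c is concentration, Rmax is the maximal increase, n is the Hill coefficient and EC50 is the concentration giving half that increase.

6. Repeat on cells from several transfections, alternating the lots within each day. Compare log EC50 and Rmax between lots, with confidence intervals.

The fitted values can be read directly as the potency and maximal effect of each lot under these conditions. Accept the new lot if the intervals for the differences fall within the tolerance that the laboratory set beforehand. Neither the passaging routine nor the perfusion solution needs to change.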